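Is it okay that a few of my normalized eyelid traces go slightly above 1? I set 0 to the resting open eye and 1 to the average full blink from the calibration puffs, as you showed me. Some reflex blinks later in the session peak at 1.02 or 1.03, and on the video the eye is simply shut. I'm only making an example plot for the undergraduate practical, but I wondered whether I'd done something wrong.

Yes, that's fine, and you haven't done anything wrong. You set 1 to the average calibration blink, so individual full blinks will land a little above or below it. An extra 2 or 3% is well within what you get from camera noise, a slight shift in position or a tighter squeeze of the lids, and your video confirms that the eye is simply shut.

Plot the traces as they are, without clipping or rescaling, and run the y axis from about -0.1 to 1.1. Label it "Eyelid closure (normalized)" and note in the caption that 0 is the resting open eye and 1 is the average full blink during calibration, in case a student wonders the same thing.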